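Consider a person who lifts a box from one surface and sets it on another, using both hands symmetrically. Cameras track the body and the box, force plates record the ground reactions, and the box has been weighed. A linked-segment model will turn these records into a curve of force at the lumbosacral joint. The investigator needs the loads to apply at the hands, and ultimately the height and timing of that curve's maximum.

Let the box have mass m and acceleration a, with gravity vector g and surface reaction S. If it exerts F on each hand, Newton's second law gives

ma = mg + S − 2F, so F = −(m/2)(a − g) + S/2.

The familiar mass-based estimate omits S/2. This holds in midair, but S fades gradually at pickup and builds gradually at placement. Motion alone cannot reveal it, since a stationary box may have any share of its weight supported.

The estimate therefore overloads the hands during parts of the first and last quarters of handling, just where spinal force usually peaks. Those peaks tend to move towards the contact events and grow, by up to roughly 25%.

Two checks follow. First, measure F and its accompanying moments with instrumented handles, and apply these in place of the box's mass. Second, because measured ground reactions reflect the real load, the omitted force appears in the vertical pelvis residual that balances the model. Require its maximum to stay below 5% of peak net external force, since averaging dilutes a brief imbalance.

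The algebra does not fix the error's size, and laboratories disagree about it, so check your own task.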